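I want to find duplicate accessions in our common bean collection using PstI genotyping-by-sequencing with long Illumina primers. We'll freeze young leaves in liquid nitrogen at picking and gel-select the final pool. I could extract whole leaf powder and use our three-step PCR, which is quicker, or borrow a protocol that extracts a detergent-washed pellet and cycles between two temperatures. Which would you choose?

Degraded DNA would be most people's first worry, but freezing at picking takes care of it on either route. What concerns me is that the quicker route relies on length to sort out a mixed reaction. Molecules made in quite different ways can travel together, and we tend to see only the kind we anticipated. In replication experiments, DNA copies that restarted beyond a damaged site are measured as a band that resists cutting. Copies of the other strand can survive too, for unknown reasons, and get counted with them.

Your anticipated species would be primer dimer at the foot of the gel. Yet with total bean DNA, a dominant product near 90 bp is probably a mitochondrial amplicon, apparently started by partial matches to the long primers. You would overestimate the dimer problem and cut the band away, never learning that your template had fed a competitor throughout PCR.

Take the second route, which suppresses this product. Make sure the wash contains 0.5% Triton X-100 to dissolve organelle membranes, then collect nuclei at 200 g for 10 minutes and discard the liquid. After 2 minutes at 95°C, run about 24 cycles of 95°C and 72°C for 20 seconds each, finishing with 5 minutes at 72°C. Keep both the wash and the hot annealing, since their separate benefits aren't known. Inspect a trace before you select 200 to 500 bp.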